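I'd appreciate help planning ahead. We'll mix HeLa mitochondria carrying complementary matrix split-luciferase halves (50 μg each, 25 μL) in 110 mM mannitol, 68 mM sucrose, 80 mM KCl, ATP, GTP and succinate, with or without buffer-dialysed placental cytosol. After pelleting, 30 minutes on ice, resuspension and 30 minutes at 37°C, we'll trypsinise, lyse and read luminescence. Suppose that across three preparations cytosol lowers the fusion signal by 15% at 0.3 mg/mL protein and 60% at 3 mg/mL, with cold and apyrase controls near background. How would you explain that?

The most likely explanation is that placental cytosol contains a dose-dependent inhibitor of mitochondrial fusion that is retained during dialysis, probably a protein or protein complex.

The cold and apyrase controls indicate that your signal requires warmth and nucleotides, as fusion should, and trypsin removes reporter that has leaked out. The decline therefore points to less matrix mixing. Dialysis makes free calcium, salts and small metabolites from the tissue unlikely causes.

Could the added protein simply be shrinking the mitochondria osmotically? Taking an average mass of roughly 50 kDa, 3 mg/mL is about 0.06 mM. Your mannitol, sucrose and KCl already supply roughly 340 mOsm, so the protein adds around 0.02%, and dialysis has matched the small solutes. That is far too little to account for a 60% loss.

Your two doses suggest half inhibition at very roughly 2 mg/mL. This is the extract's net activity, since it may contain stimulators too. To identify the factor, I would test its heat and protease sensitivity, then fractionate the cytosol and follow the inhibition.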